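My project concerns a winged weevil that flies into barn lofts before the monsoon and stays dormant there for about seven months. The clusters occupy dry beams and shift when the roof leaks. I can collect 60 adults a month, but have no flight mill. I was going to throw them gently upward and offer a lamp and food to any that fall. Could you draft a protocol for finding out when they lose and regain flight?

Build the protocol around their response to leaks. A dormant beetle may disregard throwing, light and food while still being able to fly, so your plan could chart a loss of flight that never happens. Wetness evidently still moves these weevils. Give them a wet surface from which they cannot walk to safety.

1. **Make an island.** Lay an earthen tile in a plastic tray and add water until half the tile is covered. The exposed face must be wet and completely ringed by water. A dry face removes the motive, while contact with a wall offers a footpath.

2. **Pilot with dormant adults.** The evidence comes from a single darkling beetle species, so it may not carry over. Assign separate groups to throwing and to the island. Flight under either treatment establishes ability. If the weevils sit contentedly or paddle across, you need a different stimulus.

3. **Fix the conditions.** There is no standard watching time. Note when the pilot takeoffs occur and set your limit generously past the last. Hold that limit, the water depth and the hour of testing constant.

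4. **Run the sample.** Collect at random and load about 20 weevils at a time. One departure may provoke others, so run them individually if your statistics require independence.

5. **Record three outcomes.** Each weevil flew, stayed or entered the water. Give the number that flew over the number tested, and describe stayers as showing no flight.

6. **Follow the season.** Sample every month, continuing beyond arousal.

7. **Investigate empty months.** When nothing flies, verify the apparatus with active adults if you have them, and try another way of provoking escape. Some diapausing beetles do break down their flight muscles, but you would need dissection to claim that.

Treat each monthly fraction as a minimum for takeoff ability in that sample. It says nothing about stamina.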